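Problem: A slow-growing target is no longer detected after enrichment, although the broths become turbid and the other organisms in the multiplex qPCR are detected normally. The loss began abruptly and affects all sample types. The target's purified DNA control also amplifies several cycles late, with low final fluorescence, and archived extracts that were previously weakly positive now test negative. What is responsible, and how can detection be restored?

The fault is in that target's qPCR assay, most likely a degraded or incorrectly prepared probe or primer stock. Purified control DNA and archived extracts never pass through the current broth, so enrichment cannot explain their deterioration. Losing several cycles costs roughly tenfold or more in sensitivity, enough to erase a slow grower that only reaches low levels.

Low final fluorescence makes the probe the first suspect, through light exposure, repeated thawing, a dilution error or a bad lot. Faulty primers come next. A changed master mix or cycling program could also disadvantage the weakest assay in a multiplex. Less likely is a wrong dye setting or calibration problem in that channel. Check what was opened, diluted or changed on the date the loss began.

One plate should separate these. Run a tenfold dilution series of fresh control DNA with the current and fresh primers and probe, each in singleplex and multiplex, with no-template controls. Add wells replacing only the probe, and others using a different master mix lot. Use your validated concentrations, or start at 400 nM per primer and 200 nM probe.

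Whichever replacement restores the historical Cq and fluorescence identifies the culprit. If only singleplex works, use a multiplex-grade mix and limit the abundant targets' primers, or run this target separately. If nothing helps, put the products on a gel. A strong band of the right size with weak fluorescence points to the probe or optics, so try another instrument. A weak band points to primers, mix or cycling. Reorder the oligos if your fresh aliquots came from the same stock, and use another validated assay or laboratory meanwhile.

Consider detection restored when the control is within about one cycle of its old value, efficiency is 90 to 110% and archived weak positives return in replicate tests. Leave the enrichment unchanged, and retest every negative since the last good run. Small, dark-stored probe aliquots and a weak positive on every plate will help prevent another unnoticed loss.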